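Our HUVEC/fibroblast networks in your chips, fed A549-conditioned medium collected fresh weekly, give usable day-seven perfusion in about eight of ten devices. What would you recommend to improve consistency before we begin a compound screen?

Eight in ten is a good yield for self-assembled networks, especially with tumour-conditioned medium, so I'd keep your culture protocol and go ahead.

The one thing I'd change is the weekly collection, since variation between batches could look like a compound effect. Make enough A549 medium for the whole screen at a fixed confluence, volume and collection time, then pool, spin, filter and freeze single-use aliquots at -80°C. Compare it with fresh medium in one run first. If it performs worse, stay with fresh and standardise the collection.

For the screen itself:

1. Seed about 40% more devices than you need, to cover normal losses and the occasional weaker run.
2. Reserve single lots of cells, fibrinogen and thrombin, and use the same HUVEC passage throughout.
3. Check perfusion against a preset criterion before dosing, then randomise the passing chips. If dosing must start before vessels open, randomise at seeding and count perfusion failure as an outcome.
4. Include vehicle and positive controls in every run, with DMSO matched at 0.1% or less. For a permeability readout, overnight TNF-alpha at 10 ng/mL is a common choice.

Start with three or four usable chips per condition, normalise to each run's vehicle controls, and confirm hits in independent seedings.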